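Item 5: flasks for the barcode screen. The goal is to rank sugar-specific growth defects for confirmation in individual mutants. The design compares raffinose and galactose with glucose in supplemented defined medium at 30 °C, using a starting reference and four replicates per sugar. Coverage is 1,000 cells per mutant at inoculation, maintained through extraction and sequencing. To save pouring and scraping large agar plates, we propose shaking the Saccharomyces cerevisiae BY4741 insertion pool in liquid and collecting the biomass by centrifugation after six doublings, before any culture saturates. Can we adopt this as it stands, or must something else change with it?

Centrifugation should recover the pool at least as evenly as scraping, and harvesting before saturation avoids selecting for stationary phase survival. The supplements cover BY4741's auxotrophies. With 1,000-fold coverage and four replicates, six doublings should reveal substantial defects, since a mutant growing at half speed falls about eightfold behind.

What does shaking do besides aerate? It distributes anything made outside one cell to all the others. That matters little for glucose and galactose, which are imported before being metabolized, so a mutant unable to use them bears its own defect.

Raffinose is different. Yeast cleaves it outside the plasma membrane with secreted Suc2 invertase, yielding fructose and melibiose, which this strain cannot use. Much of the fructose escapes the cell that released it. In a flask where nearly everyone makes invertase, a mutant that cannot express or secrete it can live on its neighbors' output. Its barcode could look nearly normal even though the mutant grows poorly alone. Is that new with flasks, though? A few thousand mutants at 1,000 cells each put millions of cells on the agar. Even over several large plates, neighbors start a fraction of a millimeter apart, and fructose diffuses that far in minutes. The plates already share it, so keeping them would be unlikely to recover those mutants. This is a limit of pooled screening at this coverage, and a tolerable one for a list of candidates.

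Does the pellet fairly represent each mutant's growth? BY4741 buds into separate cells that shaking keeps mixed, so every lineage meets the same medium and its barcode count follows its cell number. Sampling noise at 1,000 cells is about 3%, far below an eightfold depletion. Harvesting each flask at six doublings compares the sugars over equal generations, and the glucose cultures separate general sickness from specific defects. Modest changes in rank between surface and liquid growth matter little when the hits will be confirmed individually.

Adopt the flasks for all three sugars as proposed. Nothing else needs to change.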